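Dear student,

An early effect can be erased while you wait to measure it. When an oily drug formulation is digested in a beaker, drug in the watery phase can plunge within minutes and then partly recover, possibly because digestion products briefly overwhelm the medium. The final sample understates the plunge.

Likewise, manganese injected into mouse cortex can brighten distant targets on MRI within hours. They fade overnight, probably as clearance overtakes supply, so tomorrow's scan undersells them. Both readings arrive after the evidence has receded.

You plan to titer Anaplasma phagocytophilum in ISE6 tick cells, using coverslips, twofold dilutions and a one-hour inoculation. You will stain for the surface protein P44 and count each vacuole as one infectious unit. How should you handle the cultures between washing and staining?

Your count also depends on something surviving the wait. Inoculation is your injection, and vacuoles are the signal that may fade, leaving too low a titer.

In mammalian RF/6A cells, vacuoles start releasing bacteria at about 18 h. Despite new secondary vacuoles, counts at 26 h are roughly fourfold low. Unlike the MRI signal, these can be held in place: 105 µM chloramphenicol, added at 16 h, preserves them until 24–26 h.

Tick cells may keep different hours. Transfer hourly supernatants onto fresh cells to find when release begins, add the drug about two hours earlier, and check that the vacuoles are countable and still full at fixation.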